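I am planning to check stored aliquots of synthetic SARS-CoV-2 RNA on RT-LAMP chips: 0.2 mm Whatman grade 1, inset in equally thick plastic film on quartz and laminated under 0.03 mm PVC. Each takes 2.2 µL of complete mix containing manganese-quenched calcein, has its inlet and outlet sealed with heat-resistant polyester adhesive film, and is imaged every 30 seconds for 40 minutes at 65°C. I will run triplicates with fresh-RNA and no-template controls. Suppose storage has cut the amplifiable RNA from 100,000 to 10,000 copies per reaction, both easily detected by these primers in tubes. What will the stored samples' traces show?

A tenfold loss of template costs about 3.3 doublings. At a rough effective LAMP doubling time of 30–60 seconds, that means a delay of about 2–3 minutes, or four to six frames. Ten thousand copies is far above the range where sampling causes dropouts, even if the paper holds back a sizeable share.

Evaporation deserves a calculation, since there is only 2.2 mg of water. The wetted paper covers roughly 15 mm², with quartz below and sealed ports, leaving the thin PVC as the main exit. Allowing a few hundred grams per square metre per day at 65°C gives a loss of roughly 0.1–0.2 mg in 40 minutes, or 5–10%. Less than half of that would be gone by a typical onset at 10–20 minutes. Stopping amplification would probably take a loss of several tens of percent, which would require a failed seal. Fresh and stored samples also share the same gradual concentration.

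The final brightness is governed by something different. Amplification produces pyrophosphate on the millimolar scale, which strips manganese from the calcein, present at only tens of micromolar. The signal levels off as the dye is fully unquenched and reagents run down, and neither limit depends appreciably on the starting copy number. Both inputs should have time to get there.

The stored samples should therefore show a flat baseline followed by a clear sigmoidal rise, roughly 2–3 minutes later than fresh RNA, with a similar slope and essentially the same plateau. No-template controls should stay flat over that period. The loss will show in time-to-positive, while the 40-minute images will look alike. Converting the delay into a fold loss would need a dilution series of fresh RNA on the same chips.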